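An expectation learned from one group carries that group's quantities inside it, and makes any other group seem more similar than it is.

Consider warming mice to mimic fever. A chamber setting that suits the C57BL/6J strain overheats C58/J mice, although they are cooler at rest. Their hyperactivity may add heat, but that is untested. The setting silently assumes the first strain's heat balance.

Or consider cholesterol leaving macrophages for serum. With human serum, the transporter ABCA1 handles a substantial part. Assuming the same for mouse serum overstates its part severalfold, possibly because mouse serum has less of the particle that accepts cholesterol from it.

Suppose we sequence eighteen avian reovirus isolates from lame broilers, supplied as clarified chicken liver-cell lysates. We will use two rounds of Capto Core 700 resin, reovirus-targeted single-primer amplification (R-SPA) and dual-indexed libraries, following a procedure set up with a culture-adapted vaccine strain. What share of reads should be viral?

The procedure earned its reputation on one kind of sample and will be used on another, so a forecast will lean toward the first.

| Part | Fever | Cholesterol | Sequencing |
|---|---|---|---|
| Source | C57BL/6J | Human serum | Vaccine strain |
| Target | C58/J | Mouse serum | Field isolates |
| Possible difference | More heat | Less acceptor | Lower titer |

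The vaccine strain can give over half viral reads. Expecting that here would overstate yield tenfold or more and leave genomes incomplete.

The actual figure has to be learned: field isolates typically give about 1–5%, probably because large host nucleic acids pass the resin with the virions. Correcting the forecast recovers no reads, so make host rRNA depletion a core step. Hybridize the extracted RNA with DNA probes for chicken 18S, 28S and mitochondrial RNAs, treat with RNase H and then DNase I, and clean with beads before reverse transcription. Then expect usually more than 50%, but budget on 10% for uncharacterized isolates.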